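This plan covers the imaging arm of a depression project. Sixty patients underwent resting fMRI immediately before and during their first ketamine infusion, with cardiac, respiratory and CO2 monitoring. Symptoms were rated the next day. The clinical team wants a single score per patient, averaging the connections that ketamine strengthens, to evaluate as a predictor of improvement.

**Establish the direction first.** The score presumes that we know which connections strengthen. Regressing out monitored physiology or tissue signals can leave structured artefacts and yield mainly increases, whereas removing noise found by spatial independent component analysis (ICA) can yield mainly decreases. An unchecked score might therefore measure bodily arousal.

**Compare clean-ups.** After reviewing each run's component labels, we will regress out ICA noise, physiological terms and 24 motion terms simultaneously. Three alternatives will pair motion with only ICA noise, only physiology or only tissue signals. Each connection's atanh(r_infusion) − atanh(r_before) will be tested under false discovery rate control.

**Check regressor count.** We will scramble the Fourier phases of the ICA and physiological regressors until each correlates with its original below 0.1 in magnitude, and append them to the tissue model. ICA-like decreases here would suggest indiscriminate signal removal.

**Build the score.** Blind to outcome, we will select connections that agree across pipelines, whichever their sign. If few qualify, we will use the combined model and label the predictor pipeline-dependent, reporting the alternatives because ICA can discard neural signal.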